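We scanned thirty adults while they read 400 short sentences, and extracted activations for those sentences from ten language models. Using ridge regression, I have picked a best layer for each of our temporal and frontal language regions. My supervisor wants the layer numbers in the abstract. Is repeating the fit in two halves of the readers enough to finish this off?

Keep that split, but add a second metric, because new readers cannot expose a preference built into regression. Regression can ignore model features absent from the brain, while unweighted representational similarity analysis cannot.

Compute one minus Pearson's correlation between patterns for every sentence pair, and select the layer whose dissimilarities best rank-correlate with each region's. Now correlate relative depths across model-region pairs, both between halves and between metrics. If each metric replicates far better than it matches the other, your numbers are metric-dependent. Put only shared conclusions in the abstract, perhaps merely which region lies deeper.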